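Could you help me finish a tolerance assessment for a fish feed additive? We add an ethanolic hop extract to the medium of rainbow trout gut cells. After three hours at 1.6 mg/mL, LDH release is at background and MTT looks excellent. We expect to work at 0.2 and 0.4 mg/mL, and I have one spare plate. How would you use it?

Spend it on twofold dilutions from 1.6 to 0.025 mg/mL, with matched ethanol, vehicle wells and fully lysed wells. Damaging constituents may precipitate at your top dose, so your working doses could leak more, even with excellent MTT. Scale LDH from vehicle (0%) to lysis (100%), read upward, and keep only doses below the first above 10%. Check solubility by comparing absorbance before and after gently spinning cell-free mixtures; growing percentage losses indicate precipitation. The evidence is narrow and comes from human cells, so let your plate decide.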